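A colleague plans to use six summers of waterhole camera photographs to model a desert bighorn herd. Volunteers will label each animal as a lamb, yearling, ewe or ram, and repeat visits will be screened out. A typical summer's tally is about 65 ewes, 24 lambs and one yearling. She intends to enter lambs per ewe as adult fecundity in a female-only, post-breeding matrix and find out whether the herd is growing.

The fecundity term needs another look. If even half of 24 lambs survive, about six yearlings of each sex should be present the next summer. Desert bighorn surveys often record almost none, probably because yearlings of both sexes pass for ewes. That would put nonbreeders in her denominator, and applying the ratio only to adults would lose lambs.

She should compare each summer's yearlings with the preceding lamb crop, allowing for survival and camera coverage. If the gap persists, she should calculate R = lambs / (ewes + all yearlings). Adult females then get 0.5 × R daughters and yearling females get 0.5 × 2R. Yearlings rarely breed, but each yearling female must represent herself and one male in that denominator.

This returns the lamb tally exactly when the yearling sexes enter equally and the model has the same yearling share as the photographed animals. Better growth forecasts remain unproven, so she should check hers against later abundance estimates.

My recommendation is to pool, start with the factor of 2, and reduce it if close photographs show young males being labeled as rams.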